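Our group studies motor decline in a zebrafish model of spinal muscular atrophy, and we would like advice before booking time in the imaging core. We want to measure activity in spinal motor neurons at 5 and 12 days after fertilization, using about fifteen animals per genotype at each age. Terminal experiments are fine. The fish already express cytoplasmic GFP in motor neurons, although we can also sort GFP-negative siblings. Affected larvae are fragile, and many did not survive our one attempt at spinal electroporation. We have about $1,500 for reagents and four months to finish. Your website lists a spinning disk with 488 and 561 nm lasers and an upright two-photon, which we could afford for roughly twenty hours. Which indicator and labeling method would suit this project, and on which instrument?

I'd use a red AM calcium dye, such as Cal-590 AM, applied to skinned muscle in your GFP-positive fish, and image on the spinning disk. GFP identifies motor neurons at 488 nm, the dye reports at 561 nm, and you avoid electroporation and breeding.

1. Anesthetize, paralyze with alpha-bungarotoxin (1 mg/mL), and peel the midbody skin on both sides, leaving the muscle intact. Most local motor neurons load this way, probably through their axons. Going deeper risks cutting those axons and labeling interneurons.
2. Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's. Bathe the muscle for a full hour, then wash for 30 minutes without anesthetic.
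3. Take a GFP reference, then record at 10 to 20 Hz with a 20× or 40× water objective while evoking swims.
4. Finish with high potassium to distinguish silent cells from unresponsive ones, and analyze by animal.

Pilot both genotypes and ages first, since affected larvae may tolerate skinning poorly. Loading may differ with Cal-590 or at 12 days, so check responses and overlap with GFP. Check survival to that age too. Reagents should fit your budget, but sixty or more animals would be a squeeze in twenty two-photon hours, so save those for older fish if scattering is limiting.

If the red signal is weak, load Calcium Green-1 AM the same way in GFP-negative siblings (Rhod-2 loads well but responds weakly), or pressure inject the dye beside the cord. If skinning is the obstacle, inject an mnx1-driven GCaMP plasmid at the one-cell stage and image intact, mosaic larvae. Use embryos lacking the GFP transgene, since the signals overlap. A stable line would take too long.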